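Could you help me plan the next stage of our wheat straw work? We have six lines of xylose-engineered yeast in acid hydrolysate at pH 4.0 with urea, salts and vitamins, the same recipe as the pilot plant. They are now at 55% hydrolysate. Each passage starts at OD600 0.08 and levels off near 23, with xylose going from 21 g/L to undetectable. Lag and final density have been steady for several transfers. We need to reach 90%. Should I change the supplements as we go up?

Keep your supplements as they are, and raise the hydrolysate.

Evolving in a cheap recipe goes wrong when cultures plateau early with xylose still in the flask. Xylose is used after hexoses and acetate, so such lines can gain tolerance without being selected to consume it, and that is when I would put most of them on yeast extract. Your xylose is undetectable by the end of each passage. The cells are already growing through the phase you care about, on the nutrients the plant will supply.

Since lag and density have settled, freeze stocks and move to about 65%. Keep inoculating at 0.08 and transferring as growth levels off. Hold each strength until improvement stops, then step up again toward 90%. Continue the endpoint sugar assays, and watch the pH, which rises as acetate is consumed.

At the end, streak out all six lines and compare isolates in 90% hydrolysate with the pilot recipe. Pick those with the least residual xylose and most biomass, using lag to separate close candidates.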